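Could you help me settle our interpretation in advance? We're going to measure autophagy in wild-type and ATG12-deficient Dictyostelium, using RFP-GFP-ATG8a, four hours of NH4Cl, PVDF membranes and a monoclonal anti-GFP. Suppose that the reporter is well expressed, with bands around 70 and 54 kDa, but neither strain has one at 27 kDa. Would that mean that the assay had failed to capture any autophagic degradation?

That reading would make one final product the only acceptable proof. Whenever proof requires more steps than the activity itself, real positives can be rejected for stopping partway. People testing therapeutic adenoviruses run into this: mouse tumour cells can take up the virus and express an early gene, yet seem uninfected because they never produce progeny.

Your equivalent of progeny is free GFP, which appears only if the link to RFP is cut too. Insisting on it would give both strains a score near zero, and you might throw away a blot that shows the defect.

So no, it wouldn't mean failure. In NH4Cl-treated Dictyostelium, the autophagy-dependent product can be the intact RFP-GFP pair, with no free GFP detectable. That fits your 54 kDa band, so don't dismiss it as an intermediate. It should react with anti-RFP but not anti-ATG8a. Subtract background on the anti-GFP blot, then divide that band by the sum of both bands in each lane. Expect a smaller fraction without ATG12, though some cleavage may remain, and base your conclusion on that comparison.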